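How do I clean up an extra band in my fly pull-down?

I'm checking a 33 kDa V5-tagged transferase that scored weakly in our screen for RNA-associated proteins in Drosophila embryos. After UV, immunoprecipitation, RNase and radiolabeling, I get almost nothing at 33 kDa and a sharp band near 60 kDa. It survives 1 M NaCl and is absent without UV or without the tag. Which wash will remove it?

Probe that membrane for V5 before changing any washes, and include a long exposure. The 60 kDa band could be a rare form of your transferase that binds well, which would explain a weak score averaged over all copies.

Align blot and film across the entire lane. Without a V5 match, a partner remains plausible. With a match that is absent from untagged embryos, divide each band's background-subtracted label by its own unsaturated V5 intensity. Pooling them buries the rare form's signal. A low value at 33 kDa doesn't exclude binding, though, as labeling efficiency can differ between forms.

If the upper V5 band needs UV, titrate RNase and consider an adduct or crosslinked partner. If it doesn't, you still haven't shown that it existed in the embryo. Rule out cleavage during extraction before claiming a subpopulation, using a lysate time course, protease inhibitors or a tag swap. That matters most for any fast-running bands.

There is little precedent here, so confirm the band's identity by denaturing repurification and mass spectrometry.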